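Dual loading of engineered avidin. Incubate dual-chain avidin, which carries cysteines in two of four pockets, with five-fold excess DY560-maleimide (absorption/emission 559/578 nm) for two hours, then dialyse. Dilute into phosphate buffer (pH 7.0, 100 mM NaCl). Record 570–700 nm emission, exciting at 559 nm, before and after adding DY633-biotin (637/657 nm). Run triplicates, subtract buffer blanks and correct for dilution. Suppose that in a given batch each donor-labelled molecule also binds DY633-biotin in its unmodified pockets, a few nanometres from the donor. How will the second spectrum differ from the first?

The second spectrum will show weaker donor emission near 578 nm and a new acceptor band near 657 nm. DY560 emission overlaps DY633 absorption, and a few nanometres is within the usual Förster range, so excited donors will pass much of their energy to the neighbouring acceptor. Some 657 nm signal will come from direct excitation, and binding could alter its brightness. However, DY633 absorbs only weakly at 559 nm, and neither effect would lower the donor peak. With dilution corrected, the donor loss accompanying the red band indicates energy transfer between dyes on the same protein. Estimate its efficiency as one minus the ratio of final to initial donor intensity.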